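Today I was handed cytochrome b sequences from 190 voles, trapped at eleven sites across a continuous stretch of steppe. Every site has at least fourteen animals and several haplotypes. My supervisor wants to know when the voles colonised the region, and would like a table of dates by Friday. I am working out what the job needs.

A rushed table could give neighbouring sites wildly different dates for one shared history. If pairwise differences have two nonzero peaks, Arlequin's spatial expansion fit can pass while τ follows whichever dominates locally.

I'll therefore overlay each site's observed and fitted curves, then plot the pooled distribution and see whether its peaks recur within sites. One consistent, well-fitted peak lets me keep τ. If two recur, I won't average. I'll simulate one and two expansions, 1,000 times each, compare our curves with the 95% envelopes, and give each supported peak its own provisional date.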